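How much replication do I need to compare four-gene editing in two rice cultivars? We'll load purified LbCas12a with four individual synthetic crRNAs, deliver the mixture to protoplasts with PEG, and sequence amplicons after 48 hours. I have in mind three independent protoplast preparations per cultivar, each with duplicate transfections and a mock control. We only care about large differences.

Multiplexing in rice makes me ask how the guides are produced, because an economical expression design can deliver less than its components promise and upset the sample size. In stable transformants, a compact array can edit poorly even with its own promoter, while a dedicated Pol II cassette with ribozymes around each crRNA approaches completeness. That gap is unexplained and inconsistent across labs, so it needs checking by anyone making stable lines.

It does require guides expressed from a construct, however. Yours arrive already separate and loaded, with no promoter or array involved, so ordinary replication applies.

Three preparations are a reasonable start. Make them on different days, handling both cultivars side by side. Average the duplicates, and compare editing at each site with the preparation as your unit of replication.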